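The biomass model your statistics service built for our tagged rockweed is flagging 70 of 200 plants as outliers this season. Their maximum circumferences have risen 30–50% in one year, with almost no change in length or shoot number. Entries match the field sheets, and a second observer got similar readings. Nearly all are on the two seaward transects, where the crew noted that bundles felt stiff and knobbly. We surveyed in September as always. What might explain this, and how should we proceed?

My best bet is that young mussels, or possibly barnacles, have settled among the seaward fronds. That would make bundles stiff, knobbly and thicker, and the model would mistake the extra girth for rockweed. Epiphyte tufts or extra bladders are less likely.

Inspect about ten flagged and ten unflagged bundles at tape height without pulling them apart, as shoots bound by mussel threads can break. Measure untagged neighbours before and after removing any fouling. If the excess disappears, you have the cause. If they are clean, weigh some and recalibrate for those transects.

Keep all 70 records, but if fouling is confirmed, estimate their biomass from length and shoot number, with wider uncertainty. Don't refit to inflated girths. For future surveys, score fouling and switch all plants to length and circumference 2 to 3 cm above the holdfast, calibrated on cleaned, untagged plants. The fit is weaker, but you avoid the tangled canopy. Keep tape height and tension constant, and check repeatability.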